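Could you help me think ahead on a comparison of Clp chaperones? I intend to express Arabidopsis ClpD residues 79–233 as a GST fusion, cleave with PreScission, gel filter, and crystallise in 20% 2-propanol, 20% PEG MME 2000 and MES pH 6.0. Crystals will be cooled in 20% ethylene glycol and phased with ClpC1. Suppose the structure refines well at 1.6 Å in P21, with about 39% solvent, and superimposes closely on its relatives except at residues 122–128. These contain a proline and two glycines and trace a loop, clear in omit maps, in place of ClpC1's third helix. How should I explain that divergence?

I first ask what this comparison assumes. Crystallography and molecular replacement were developed on compact, folded proteins, and rely on the crystal preserving the solution fold and the data overruling the search model. A Clp N-terminal domain is a small, independently folding helical bundle, so it suits them well. Bias would favour ClpC1's helix, and a different path in clear omit maps at 1.6 Å effectively excludes it.

Could neighbouring molecules have deformed the segment? At 39% solvent, contacts are plausible, but they would have to unwind a stable helix while leaving its surroundings intact. Packing usually just selects among accessible conformations. Here the sequence already disfavours a helix, since proline lacks the amide hydrogen needed within one and glycines make ordering costly. Propanol is also a poor explanation, as alcohols tend to favour helices.

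I would therefore explain the divergence as an intrinsic, sequence-encoded replacement of the third helix by a loop within a conserved fold. I would show the omit density and sequence alignment, check conservation of the proline and glycines among ClpD orthologues, and report any lattice contacts, which could influence the loop's exact shape. Altered substrate or adaptor recognition is a reasonable hypothesis, but needs binding experiments.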